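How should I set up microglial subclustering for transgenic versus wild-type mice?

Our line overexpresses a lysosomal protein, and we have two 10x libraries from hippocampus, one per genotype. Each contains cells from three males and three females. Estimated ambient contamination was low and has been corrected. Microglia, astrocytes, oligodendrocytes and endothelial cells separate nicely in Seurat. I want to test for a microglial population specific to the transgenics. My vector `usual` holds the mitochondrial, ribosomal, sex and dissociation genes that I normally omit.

The most useful thing you can do is screen all four cell types for a shared library shift before isolating microglia. Genotype and library coincide in your design, and low contamination does not rule out other artifacts. In particular, Cmss1 and Cdk8 can be high throughout one library and distort subclusters, yet `usual` contains neither.

1. Extend `usual` with the overexpressed gene and any of its pseudogenes, if you don't want cells sorted merely by genotype. The code below adds Cmss1, Cdk8, Gm42418 and Malat1. Verify that your reference uses those names.

2. Find the shared shifts, substituting your own metadata labels:

```r
fc <- sapply(unique(as.character(obj$type)), function(x) {
  s <- subset(obj, cells = colnames(obj)[obj$type == x])
  Idents(s) <- "genotype"
  FoldChange(s, ident.1 = "TG", ident.2 = "WT")[rownames(obj), "avg_log2FC"]
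})
shared <- rownames(obj)[which(apply(fc > 1, 1, all) | apply(fc < -1, 1, all))]
```

3. Go through `shared` by hand. Something like a set of interferon targets may be real and should remain available for clustering. Save the unrelated strays as `suspects`.

4. Subset the microglia as `mg` and choose features ahead of scaling and PCA. This does not alter counts.

```r
omit <- c(usual, suspects, "Cmss1", "Cdk8", "Gm42418", "Malat1")
mg <- FindVariableFeatures(mg, nfeatures = 3000)
VariableFeatures(mg) <- head(setdiff(VariableFeatures(mg), omit), 2000)
```

5. Make a second version without the omissions, and examine loadings, markers and each cluster's library split. Look for populations with coherent markers in both. Question these genes in your differential expression tables too.

6. Use Xist and Y-linked counts to confirm that any transgenic-only cluster includes both sexes. A single-sex cluster with Cdkn1a and Fkbp5, echoed in another cell type, may reflect one animal's handling. Consider dropping it, and disclose that if you do.

The evidence on these particular genes is observational, but omitting them costs little unless you study them. A firm genotype claim still needs replicate libraries.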